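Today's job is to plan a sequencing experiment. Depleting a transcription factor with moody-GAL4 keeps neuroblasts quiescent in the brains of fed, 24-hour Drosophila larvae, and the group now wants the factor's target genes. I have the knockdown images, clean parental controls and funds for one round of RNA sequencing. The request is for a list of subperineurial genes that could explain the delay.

The routine plan would be to sort moody-GAL4-positive cells from control and knockdown brains and call the differences subperineurial, but that would pool distinct cell types. Alongside most subperineurial glia, this driver marks nearly half the neuropil glia in such young brains. My best hit could be an astrocyte gene. Sorting only subperineurial cells is also premature, since the delay might originate in the cells I discard.

So microscopy comes before spending. I'll raise larvae carrying the driver and a nuclear reporter exactly as for the knockdown, stain for Repo, and type every glial nucleus per hemisphere by location and morphology, blind to the reporter. Labeled nuclei over total nuclei gives each subtype's coverage. Labeled subperineurial nuclei over all labeled nuclei gives specificity, a rough guide to my sort's purity. The expected pattern isn't widely confirmed, so our counts will decide.

If neuropil labeling is substantial, I'll suppress it with GAL80 and retest. A persisting delay supports sequencing subperineurial glia. Otherwise, I'll test neuropil glia with a verified driver before choosing what to collect.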